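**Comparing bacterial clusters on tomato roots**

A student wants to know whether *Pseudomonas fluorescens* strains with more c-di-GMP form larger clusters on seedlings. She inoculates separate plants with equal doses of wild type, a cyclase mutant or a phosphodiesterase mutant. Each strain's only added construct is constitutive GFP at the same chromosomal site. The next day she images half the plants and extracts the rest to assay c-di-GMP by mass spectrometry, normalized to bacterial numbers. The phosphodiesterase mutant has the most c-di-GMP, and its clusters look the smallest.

Most people would begin by outlining the green clusters and comparing their areas across strains, and here that is correct.

More work is needed when the imaged bacteria carry a biosensor whose expression rises with c-di-GMP. The strain with the highest level then makes the most reporter, and its aggregation in the host may be disrupted even though the sensor works in culture. Sizes must then come from separate hosts given plainly labeled bacteria, and the sensor is trusted only in strains whose clusters match that reference.

This student's bacteria already carry just a plain constitutive label. Their c-di-GMP was measured chemically after harvest, so the assay could not have changed how they gathered on the root. She needs no second set of strains.

She should apply one segmentation rule to all images, record cluster number and area for each seedling, and retain plants with no clusters as zeros. She can then compare strains with the plant as the replicate and set the results beside the chemical measurements. If the mutant's clusters prove smaller, she should report that as its phenotype under these conditions.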